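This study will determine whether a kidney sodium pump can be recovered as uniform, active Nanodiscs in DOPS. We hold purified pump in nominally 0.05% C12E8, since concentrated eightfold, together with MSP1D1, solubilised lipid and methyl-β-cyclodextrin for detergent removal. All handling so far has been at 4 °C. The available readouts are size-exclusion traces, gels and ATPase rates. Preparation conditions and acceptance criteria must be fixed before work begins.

Assembly will take place at 30 °C for 10–15 minutes, with cooling only after it is complete. Continuing at 4 °C would seem safe because DOPS remains fluid, but cyclodextrin-driven assembly yields fewer and more varied discs in the cold. Lipid exchange probably cannot match the speed of detergent capture. A poor cold preparation could therefore be wrongly blamed on the pump or the lipid. Prolonged cool incubation will not be used as a substitute.

**Inputs.** Because concentrators retain C12E8, the stock will be treated as 0.4%, or about 7.4 mM (18.6 × percent). Detergent from the lipid stock will be added to the total. Mixtures will be glycerol-free and start at eight MSP1D1 per pump, rising towards sixteen if detergent reaches 0.5–1%. Added DOPS will be titrated from zero in 100 µl reactions, since copurified lipid may suffice.

**Assembly.** Each mixture will be prewarmed at 30 °C for 5 minutes, receive a single equimolar dose of cyclodextrin relative to total detergent, and be mixed immediately. Small reactions will stay at that temperature for 10 minutes and millilitre batches for 15. Samples will then be centrifuged at 100,000 × g for 20 minutes at 4 °C and separated on a cold, detergent-free column.

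**Uniformity.** We will compare peak height and width by absorbance at 280 nm, as scaffold fluorescence depends on temperature and detergent. Acceptance requires a sharp peak in which pump and scaffold coelute ahead of empty discs.

**Activity.** Discs will be resolubilised with detergent and substrate, and turnover per enzyme compared with the starting stock. This separates heat damage from effects of the surrounding lipid.

**Uncertainty.** The cold penalty has not been quantified for loaded discs. If turnover falls, we will test aliquots at lower temperatures and adopt the lowest that gives both a sharp peak and retained activity.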